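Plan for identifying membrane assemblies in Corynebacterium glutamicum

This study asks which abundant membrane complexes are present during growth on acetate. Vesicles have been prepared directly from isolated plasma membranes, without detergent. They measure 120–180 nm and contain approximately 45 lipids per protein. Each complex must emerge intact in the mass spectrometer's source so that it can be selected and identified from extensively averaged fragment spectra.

Vesicles will be sprayed at about 300 μg/mL protein in 500 mM ammonium acetate, deliberately supplemented with 5% (v/v) glycerol. Glycerol-free recipes with strong superchargers target synthetic liposomes roughly twenty times richer in lipid. Our protein-dense membranes should need less help releasing complexes but more protection against aggregation, and glycerol both charges mildly and stabilizes vesicles for prolonged spraying. As this concentration rests on limited evidence, we will include a control lacking glycerol under matched conditions. Acceptance requires more resolved complexes without collision-cell activation and signal throughout a full fragmentation acquisition.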